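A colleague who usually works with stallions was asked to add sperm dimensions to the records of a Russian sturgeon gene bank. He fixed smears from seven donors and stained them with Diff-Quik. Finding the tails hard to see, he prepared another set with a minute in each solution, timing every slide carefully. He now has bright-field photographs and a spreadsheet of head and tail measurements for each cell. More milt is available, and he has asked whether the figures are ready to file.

The figures should be replaced with measurements from new smears. At a minute per solution, Diff-Quik markedly swells the sperm heads of this species, and prior fixation does not protect them. His heads will therefore measure too large, while the tails, which remain faint at that exposure, may have been traced short. Careful timing merely gave every slide the same source of bias. No established correction factor can rescue the spreadsheet.

Another round of timing changes is unlikely to help. The ordinary schedule already swells heads without revealing tails, and dips of about five seconds preserve heads but leave tails scarcely visible. Plain eosin also trades poor outlines for swelling.

He should repeat the work with Spermac, which displays both structures with dimensions near those obtained by electron microscopy. Each new smear goes into the kit's fixative for 5 minutes and then dries in air at 37 °C for 15 minutes. It next spends 1 minute in each of solutions A, B and C, and is washed in tap water after all three baths in turn. Once air-dried, it is photographed at 1000×.

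He should take only a few slides this far at first, and judge shape as well as contrast. With the acrosome counted as head and the midpiece as tail, heads should be about 8 µm long and roughly 1.3 to 1.5 µm across, and tails a little over 50 µm. Plump or rounded heads point to swelling, and much shorter tails point to unstained ends. These expectations rest on limited evidence, so a look at unstained cells from the same milt is worthwhile.

If the slides pass, he can stain the remainder and measure about 30 cells from each donor. Spermac also shows the filament of a reacted acrosome, and such cells should be listed separately. The gene bank entry should state the stain and the boundaries used for head and tail.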